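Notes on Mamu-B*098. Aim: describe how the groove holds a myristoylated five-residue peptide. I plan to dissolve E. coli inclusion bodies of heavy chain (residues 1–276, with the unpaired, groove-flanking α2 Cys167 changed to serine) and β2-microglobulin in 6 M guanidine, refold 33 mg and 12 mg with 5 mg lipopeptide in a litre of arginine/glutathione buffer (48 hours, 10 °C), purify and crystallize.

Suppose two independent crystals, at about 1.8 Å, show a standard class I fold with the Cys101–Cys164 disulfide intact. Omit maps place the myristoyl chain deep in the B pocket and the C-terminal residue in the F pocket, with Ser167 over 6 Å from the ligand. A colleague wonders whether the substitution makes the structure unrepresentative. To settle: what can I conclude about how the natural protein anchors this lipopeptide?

The substitution would matter if Cys167 formed a structural disulfide, touched the ligand, or held the anchoring pockets in shape. It is unpaired in the natural sequence, so no disulfide has been lost, and the conserved Cys101–Cys164 bond is intact. Serine differs from cysteine only by an oxygen in place of a sulfur, making it slightly smaller and more polar. Removing the free thiol simply reduces the opportunity for wrong disulfides during refolding.

Because position 167 flanks the groove, its distance from the ligand is the useful check. At over 6 Å, it lies well beyond the roughly 4 Å of direct contact, and restoring the sulfur would close that gap by only a few tenths of an ångström. An indirect effect would require this small change to remodel the B or F pocket, and the standard fold, with the neighbouring disulfide in place, gives no reason to suspect that. The ligand assignment is also secure, since omit maps at 1.8 Å show the same arrangement in two independent crystals. I don't need a wild-type structure to describe the anchoring.

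I can conclude that natural Mamu-B*098 holds this lipopeptide at both ends, with the myristoyl chain buried deep in the B pocket and the C-terminal residue seated in the F pocket. I'll report Cys167Ser in the methods as a refolding aid.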